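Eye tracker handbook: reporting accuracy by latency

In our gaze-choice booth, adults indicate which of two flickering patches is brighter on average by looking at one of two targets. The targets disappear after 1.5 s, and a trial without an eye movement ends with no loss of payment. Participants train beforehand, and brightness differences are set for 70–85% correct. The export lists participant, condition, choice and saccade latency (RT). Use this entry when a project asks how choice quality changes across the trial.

Expect accuracy to peak early and then sink to around chance at 1.5 s in every condition. Trained participants can relax their evidence requirement as the targets' disappearance nears, although payment is unaffected. A fixed-bound diffusion model cut off at 1.5 s misses this and can overstate final accuracy by roughly 20 percentage points.

1. Tally trials without a saccade for each person and condition before cleaning the export. Their rarity helps distinguish the explanations.
2. Fit unbinned correctness with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Restrict b1 to zero or above so that it absorbs anticipatory saccades. Try a grid of breakpoints a and keep the one with the smallest squared error.
3. Read each fit at RT = 1.5 s and report the group mean with its confidence interval. Never substitute the last latency bin, which earlier saccades inflate.
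4. Infer urgency only when a steep fall, an endpoint near 50% and very few omissions coincide. Variable drift also lowers late accuracy, but it produces too many omissions when pushed towards chance.
5. Compare fixed bounds with a model in which both accumulators receive the same growing urgency signal. Give both drift variability for fairness. Leave the signal's offset and shape free, because people need not save their urgency for an optimal final surge.
6. Inspect each model's omission rate and late accuracy beside its BIC. A model can score well while missing the sparse tail.
7. Confirm that the latency tail is smooth, then repeat the regression on simulated fixed-bound trials. The endpoint is partly extrapolated, and if those trials also reach chance, it cannot establish urgency.

Treat the expectation as something to verify in this booth, since it rests on motion judgements and reports from different labs conflict. Do not rely on it if the window is new to participants, under a second, far longer than they need or frequently missed.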